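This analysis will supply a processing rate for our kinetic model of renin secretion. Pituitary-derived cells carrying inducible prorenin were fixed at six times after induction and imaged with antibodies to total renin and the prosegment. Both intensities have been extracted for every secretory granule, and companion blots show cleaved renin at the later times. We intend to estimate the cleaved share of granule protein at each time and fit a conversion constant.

The conventional estimate, total signal minus scaled prosegment signal, counts any precursor with an obscured prosegment as cleaved. The fitted constant could therefore reflect entry into granules that mask the epitope.

Fitting will wait for a control line in which reducing blots detect prorenin alone. That line will undergo the same labeling and acquisition. If its granules also lack prosegment staining despite total staining, or no such line is available, no isoform shares or rate will be derived from these images. Otherwise, fitting will proceed once granule immunoblots corroborate the assignment.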